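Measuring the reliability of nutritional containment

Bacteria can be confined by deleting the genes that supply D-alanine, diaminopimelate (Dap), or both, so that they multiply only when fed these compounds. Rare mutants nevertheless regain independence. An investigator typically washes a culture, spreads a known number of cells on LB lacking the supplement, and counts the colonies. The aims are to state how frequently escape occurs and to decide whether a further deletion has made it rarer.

A colony count includes only those escapees that survive on the plate. Because both compounds are wall precursors, a mutant with a marginal supply probably makes a wall too weak for ordinary LB. The assay must therefore also be run on an osmoprotective medium. For D-alanine, LB may show only about a tenth of the recoverable escapees, and a deletion that looks valuable there may show no clear benefit under protection. Close agreement among LB replicates does not exclude this error.

Prepare the protective medium from equal volumes of two separately autoclaved components. One contains 75 g/L brain-heart infusion and 20 g/L agar, and the other contains 200 g/L sucrose and 10 mM magnesium sulfate. For both this medium and LB, pour selective plates and viable-count plates, supplying D-alanine at 200 µg/mL and Dap at 50 µg/mL as needed. A double auxotroph needs each single omission as well as the double omission.

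Apply the same washed, independent cultures to both media, always including the parent. Incubate at 37°C until slow colonies cease to emerge. Restreak each on the selective medium of origin, because a fragile isolate may fail on LB.

For each medium, the frequency is C/N, where C is confirmed escapees and N is viable cells plated. When C is zero, the 95% upper bound is 3/N, so choose N to bring this below the target. Present frequencies and strain ratios with confidence intervals, and judge containment by the highest frequency.

Reassess every requirement after any deletion or change of background. Examine persistence in the intended environment too, since rich media can conceal growth that occurs when methionine is scarce.

The evidence is confined to a few E. coli strains with wall-based safeguards, and nutrients may contribute to the difference between media. Paired plating is needed to establish the gap for any new strain.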